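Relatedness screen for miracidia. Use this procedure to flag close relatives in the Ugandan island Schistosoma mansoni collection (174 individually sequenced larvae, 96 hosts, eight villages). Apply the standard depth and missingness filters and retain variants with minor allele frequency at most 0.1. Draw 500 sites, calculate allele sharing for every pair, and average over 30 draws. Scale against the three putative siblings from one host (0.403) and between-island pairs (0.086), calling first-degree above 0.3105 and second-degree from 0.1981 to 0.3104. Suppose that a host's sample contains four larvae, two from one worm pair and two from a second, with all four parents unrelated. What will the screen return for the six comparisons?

The six comparisons comprise two full-sibling pairs, expected to score near 0.40, and four unrelated pairs, expected near 0.086. Sharing a host does not itself increase allele sharing.

The upper reference rests on only three putative siblings, so it could be inaccurate. To change these calls, however, true siblings would have to score about 0.09 below it, or unrelated larvae would have to reach 0.1981, more than twice the background. Full siblings vary around half their genome shared by descent, but a fall that large would be unusual, and averaging 30 draws makes site-sampling noise small. If the reference larvae were actually half-siblings, true full siblings would score higher and still pass. Calibration error matters chiefly for pairs near a boundary, such as intermediate relatives, and this sample contains none.

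The expected result therefore holds. The screen should call the two within-family comparisons first-degree and leave all four between-family comparisons unflagged, with no second-degree calls.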